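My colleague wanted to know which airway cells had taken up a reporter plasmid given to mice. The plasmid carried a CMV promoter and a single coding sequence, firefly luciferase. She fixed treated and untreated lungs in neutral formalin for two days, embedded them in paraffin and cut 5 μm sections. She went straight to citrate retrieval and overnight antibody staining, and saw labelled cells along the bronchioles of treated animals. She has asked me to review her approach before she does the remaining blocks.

**Review**

Starting with antibodies was correct. It can waste effort when cells are full of a fluorescent protein such as TagGFP2 or mScarlet, because enough fluorescence may outlast embedding to be seen after simply dewaxing, rehydrating and mounting with DAPI. That outcome varies among laboratories and needs checking against a stained adjacent section from a known positive sample.

Her plasmid, however, encodes only luciferase. This enzyme makes light through a reaction with luciferin and has no fluorescence that ordinary reporter filters would show. However strong the promoter, an unstained slide would not locate it. She should process the other blocks as she began.

1. Include untreated lung, a known positive section and a section without primary antibody in each run.
2. Remove the wax with xylene and bring the slides through graded ethanol to water.
3. Heat in citrate buffer under the conditions established for her antibody, then cool and rinse.
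4. Block, and incubate with anti-luciferase overnight at 4°C.
5. Wash, apply the fluorescent secondary antibody for about an hour in the dark, and wash again.
6. Mount in antifade containing DAPI, and use the nuclei to identify the airways.
7. Choose an exposure that leaves the brightest cells just short of saturation, and hold it constant for the controls.

The untreated lung matters most for interpretation, since it reveals both tissue autofluorescence and nonspecific antibody binding. She should call a cell positive only when the label fits its outline and clearly exceeds that in comparable untreated bronchioles. Objects that shine in both the green and red channels are probably background. If the known positive fails to stain, she should repeat the run before interpreting any blank slides.

Provided those controls behave, she can report the labelled cells as expressing the plasmid. I recommend no change of method.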